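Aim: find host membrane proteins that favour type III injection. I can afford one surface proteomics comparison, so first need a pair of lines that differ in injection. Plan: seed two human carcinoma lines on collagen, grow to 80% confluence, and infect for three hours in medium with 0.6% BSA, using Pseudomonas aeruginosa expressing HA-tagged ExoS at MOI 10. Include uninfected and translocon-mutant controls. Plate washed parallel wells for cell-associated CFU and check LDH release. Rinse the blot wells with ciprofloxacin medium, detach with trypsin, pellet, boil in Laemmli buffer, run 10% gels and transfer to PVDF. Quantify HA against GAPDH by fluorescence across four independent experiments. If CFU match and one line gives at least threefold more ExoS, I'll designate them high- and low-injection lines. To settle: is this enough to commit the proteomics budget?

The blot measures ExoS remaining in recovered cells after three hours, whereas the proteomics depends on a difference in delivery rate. What else could put ExoS beyond the reach of trypsin? Any bacterium that has entered a cell is sheltered, along with the ExoS it contains or secretes there. Cell-associated CFU add internal and surface bacteria together, so matching totals can hide different uptake. The translocon mutant cannot supply that background, because delivered effectors themselves alter uptake.

For a mainly extracellular organism, reasoning makes this only a possibility. Its importance is suggested by limited experimental findings with Pseudomonas: carcinoma lines that bind equally can differ severalfold in internalization, and the ExoS band can follow that difference. The evidence is correlative, but the effect is large enough to pass the threefold threshold and send the proteomics after uptake proteins.

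The budget should wait for one addition. Infect parallel chamber slides in the same medium at MOI 10, sampling at three hours and at an earlier point before cells round up. Label external bacteria with a surface antibody, then fix, permeabilize and label all bacteria in a second colour. Count those carrying only the second colour as internal, scoring about 150 cells per condition across independent experiments. Finally, compare the between-line ratios for internal bacteria and ExoS. If they track each other, the pair cannot be labelled by injection. Commit only if uptake is similar or negligible and the ExoS gap persists.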